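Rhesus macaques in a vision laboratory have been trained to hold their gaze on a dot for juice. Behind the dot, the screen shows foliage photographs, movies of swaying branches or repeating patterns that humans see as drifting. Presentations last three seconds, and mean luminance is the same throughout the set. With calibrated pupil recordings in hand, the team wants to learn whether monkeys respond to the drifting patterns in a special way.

**What is the usual analysis, and what is wrong with it?**

Analysts usually cut a second or more to avoid the light reflex, then average the remainder. Yet human pupils can distinguish luminance-matched categories by about 350-500 ms, narrowing briefly to motion illusions. If macaques do likewise, the cut removes the very response being sought and leaves a recovery that passes for ordinary dilation.

**How should the recordings be scored?**

Above all, the team should take the baseline-subtracted mean from appearance to disappearance, with one window for every category. The opening moments, when the curves coincide, do little harm. Any trimming should stop where pilot curves first separate.

Next they should fit diameter = a + b × time to the early separation and compare b between categories within each monkey. A value below zero shows narrowing even if later widening cancels it in the mean. The human guides are about 350 ms for separation and 400-650 ms for the fit. These are weakly established even in people, so macaque pilot data must set the intervals. A brightening at onset could keep the reflex dominant for longer.

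Because averaging blunts short events, they should also declare early and late periods beforehand, such as 0-2 s and 2-3 s. Their report should display whole curves and say what losing the first second does to the conclusion. Plateaus should be checked against each animal's own maximum diameter, rather than the human figure of about 8 mm.

**What would show that the monkeys see motion?**

A dip alone would not. Each pattern needs a non-drifting twin of comparable luminance, colour and shape, ideally with equal contrast and spatial frequency. Human observers would rate each image afterwards, allowing those who did and did not see it move to be compared at similar gaze stability. Monkeys would need a trained motion report for that comparison. Without such support, the team can claim only a stimulus-specific response.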